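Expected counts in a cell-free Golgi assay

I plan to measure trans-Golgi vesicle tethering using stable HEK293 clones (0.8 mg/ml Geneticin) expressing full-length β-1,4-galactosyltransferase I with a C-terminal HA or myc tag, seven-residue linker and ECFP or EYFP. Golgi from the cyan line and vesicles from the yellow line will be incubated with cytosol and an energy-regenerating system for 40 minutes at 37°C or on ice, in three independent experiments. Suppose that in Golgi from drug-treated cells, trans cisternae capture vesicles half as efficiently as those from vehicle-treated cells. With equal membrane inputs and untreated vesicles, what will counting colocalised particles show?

Each colocalised particle represents a yellow vesicle associated with cyan Golgi, so the count reports trans-Golgi capture provided the enzyme marks the right membranes. Could the fluorescent protein misdirect it? Galactosyltransferase I is positioned mainly by its transmembrane segment and short N-terminal cytoplasmic tail. Both are intact here, and the tag sits on a linker at the far, lumenal end. Substantial mistargeting is therefore unlikely, and the same cyan construct serves both treatments.

The ice samples measure chance overlap and background sticking, which should be similar with equal membrane inputs. Incubation at 37°C adds active tethering, and this is the component that halves, as long as capture has not plateaued by 40 minutes. For illustration, if ice gives 3% colocalisation and vehicle gives 11%, drug-treated Golgi would give about 7%.

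You should count fewer colocalised particles with drug-treated Golgi at 37°C, with similarly low counts for both treatments on ice. After subtracting the ice background, the drug-treated value should be roughly half the vehicle value.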